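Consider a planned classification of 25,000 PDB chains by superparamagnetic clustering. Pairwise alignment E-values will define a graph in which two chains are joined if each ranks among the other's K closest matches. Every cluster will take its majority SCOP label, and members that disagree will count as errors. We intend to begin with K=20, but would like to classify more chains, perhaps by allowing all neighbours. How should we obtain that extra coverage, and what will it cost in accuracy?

A chain's assignment depends on the surrounding graph, and raising K adds edges between already clustered chains as well as edges to unplaced ones. A complete rerun can therefore change any label.

Divide the chains into those clustered in both runs, those gained and those lost. Counting errors in each group gives

added errors = change in errors among shared chains + errors among gained chains − former errors among lost chains.

Charging the increase to newcomers assumes that only the middle term matters. For PDB against SCOP, going from K=20 to all neighbours, the first term supplies most of it. Errors climb by over a third for a few percent more coverage, yet newcomers are right about nine times in ten. The equation locates the damage, but its mechanism remains unproven.

We therefore want a procedure that admits more neighbours while preserving earlier assignments.

1. Discard pairs with E > 0.1 and define d = −1/log10(E). Thus E = 0.1 gives d = 1, and E = 10⁻²⁰ gives d = 0.05.
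2. Build the mutual graph at K=2. Heat from 0.0001 to 2 in steps of 0.01, with 20 spin states and 200 warm-started iterations at each temperature. Connect neighbours whose spins correlate above 0.5.
3. Extract the leaves, meaning clusters that melt without breaking into two or more subclusters of size three or greater.
4. Freeze their assignments. Replace each leaf by the member i that minimises the sum of d(i,j) over the other members j.
5. Pool these representatives with the unassigned chains, and repeat at K=6, 20, 64 and finally all neighbours.

Relative to fixed K=20, expect around 5–10% more chains covered and an error rate lower by a sixth to a third. Because majority scoring cannot detect fragmentation, count how many leaves each SCOP family occupies. Use the staged classification, merging leaves where that count shows a need.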